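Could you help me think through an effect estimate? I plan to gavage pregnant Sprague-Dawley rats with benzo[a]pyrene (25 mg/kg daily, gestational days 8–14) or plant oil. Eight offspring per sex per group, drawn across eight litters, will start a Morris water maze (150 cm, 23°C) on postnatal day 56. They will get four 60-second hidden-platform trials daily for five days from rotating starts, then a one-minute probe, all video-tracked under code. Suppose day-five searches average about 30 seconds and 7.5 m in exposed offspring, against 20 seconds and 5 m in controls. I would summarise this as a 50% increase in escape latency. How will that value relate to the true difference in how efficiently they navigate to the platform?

Your 50% should be a fair estimate of the difference in navigation efficiency, because the exposed offspring also travel 50% farther to reach the platform.

Latency depends on speed as well as route, so I would ask whether prenatal benzo[a]pyrene had simply made them poorer swimmers. That would require lower speeds, but 7.5 m in 30 seconds and 5 m in 20 seconds both come to 0.25 m/s. The extra ten seconds are fully accounted for by the extra 2.5 m of searching. Report the increase with path length and speed alongside it, and give a confidence interval using the litter as the experimental unit.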